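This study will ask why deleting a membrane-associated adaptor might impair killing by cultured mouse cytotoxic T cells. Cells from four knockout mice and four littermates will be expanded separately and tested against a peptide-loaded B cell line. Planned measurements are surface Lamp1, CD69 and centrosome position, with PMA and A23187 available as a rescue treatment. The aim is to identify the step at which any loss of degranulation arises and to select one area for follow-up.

**Rationale.** Failed rescue alone will not count as evidence of a granule defect. In this cell type the drugs elicit strong CD69 but limited Lamp1, and robust degranulation against ICAM-bearing targets remains dependent on antigen and LFA-1. Talin-deficient cells form fewer conjugates and resist rescue despite largely intact CD69 and normal centrosome polarisation, so neither readout will be used to exclude poor contact.

**Stimulation.** Each culture will receive no stimulus, drugs, loaded targets or both, crossed with LFA-1-blocking or isotype antibody. T cells will spend 5 minutes at 37 °C in double-strength drugs and antibody. Targets or medium will then bring concentrations to 10 ng/mL PMA, 1 µM A23187 and 10 µg/mL antibody. After 90 minutes at 37 °C with labelled anti-Lamp1, cells will be stained for CD69. Targets will be stained for ICAM-1, as its absence can make degranulation insensitive to LFA-1 blockade without removing the need for talin.

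**Primary comparison.** Laboratories disagree on the strength of the drug response, so we will first compare drugs alone with drugs plus targets within each littermate culture. We expect targets to add much more Lamp1. Near-maximal Lamp1 with drugs alone would change our minds, and an unrescued knockout defect would then point to the granule pathway.

**Contact.** If targets add substantially, differently labelled T cells and targets will be mixed 1:1, spun at 100 × g, incubated for 90 minutes at 37 °C and resuspended in 2% paraformaldehyde. We will report double-positive events divided by all T cell events for each mouse, with LFA-1 blockade as the reference.

**Decision.** Contact is our first candidate in that case, and normal conjugate numbers would move us off it. We would then examine local TCR signalling, granule delivery, fusion and integrin pulling, which probably helps trigger fusion. If conjugates fall, we will report a contact defect, leave room for an additional granule defect and direct the follow-up to adhesion.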